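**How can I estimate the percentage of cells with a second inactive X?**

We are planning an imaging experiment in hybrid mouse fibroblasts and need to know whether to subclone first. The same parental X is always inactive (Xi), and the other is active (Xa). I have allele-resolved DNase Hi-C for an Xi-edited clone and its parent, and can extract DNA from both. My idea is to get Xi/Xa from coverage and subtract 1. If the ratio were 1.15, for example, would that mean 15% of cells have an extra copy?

**Best answer**

You could end up reporting 15% abnormal cells in a culture that has none. In DNase Hi-C of hybrid mouse fibroblasts, cis pairs (both ends on one chromosome) push apparent Xi abundance up by roughly 10–20%. Your subtraction would turn that into an extra Xi in as many as a fifth of the cells.

Genome-wide normalization leaves this inflation in place. Using the parent as a reference is also unsafe, since an edited clone can have more of it. The important change is to count only trans pairs, whose ends lie on different chromosomes.

1. Take primary alignments with mapping quality of at least 30, and drop duplicate pairs.
2. Select the allele-assigned trans pairs, and tally their ends by chromosome and parent.
3. Calculate R = [I(X)/A(X)] / [I(genome)/A(genome)] separately for each library. I is the count from the parent that supplied the Xi, and A is the count from the other parent.
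4. Look at the autosomes individually, because an aneuploid one can bias R.
5. Calculate R again with all pairs, and obtain the equivalent ratio by sequencing DNA from the same cells. If only the all-pairs value is high, that points to cis bias. If trans and DNA values conflict, go with DNA.

Ordinary one-Xi, one-Xa cells give a trans R within a few percent of 1, so don't convert a small remainder into a subpopulation.

In principle, R − 1 is the fraction you want, provided every cell has one Xa and either one or two Xi copies. I wouldn't assume that trans counts follow a real mixture closely enough to quote that percentage, so score any suspected gain by X-paint FISH. This also distinguishes 1:1 cells from 2:2 cells, which no ratio can do.

If trans and DNA ratios both sit near 1, you have no reason from these data to subclone. Otherwise, base that decision on the FISH counts.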